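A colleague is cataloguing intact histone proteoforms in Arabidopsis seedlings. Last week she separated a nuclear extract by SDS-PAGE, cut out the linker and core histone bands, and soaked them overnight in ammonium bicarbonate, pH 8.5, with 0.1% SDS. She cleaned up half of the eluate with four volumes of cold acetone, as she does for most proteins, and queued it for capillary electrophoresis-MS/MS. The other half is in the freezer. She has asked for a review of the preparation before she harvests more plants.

Precipitate the remaining half with trichloroacetic acid (TCA), and keep acetone away from it until the pellet is acidic. Acetone precipitation from a basic SDS eluate favors small H4 and can leave H1 undetectable. It can also create satellites spaced by +98 Da, which divide the signal and could enter her catalogue as false proteoforms. Base probably condenses acetone into products that react with protein. Neither ice nor a shorter incubation is dependable protection, and methanol/chloroform/water or gel filtration can lose much of some histones.

She should proceed as follows.

1. For each 100 µL of eluate, add 33 µL of 100% (w/v) TCA dropwise and invert. This gives about 25% TCA.
2. Keep the tube on ice for 30 minutes, spin at 10,000 × g for 10 minutes at 4 °C, and carefully draw off the liquid.
3. Wash twice with 500 µL of ice-cold acetone, spinning each time at 16,000 × g for 5 minutes at 4 °C.
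4. Air-dry for 20 minutes at room temperature, dissolve in 100 µL of LC-MS water, and dry in a vacuum concentrator.
5. Only when the acetone is gone, redissolve in 50 mM ammonium acetate, pH 9, at a volume suited to the protein amount.

The supporting evidence is limited and concerns purified histones, so she should first process a standard containing all five. Running input, eluate and redissolved pellet side by side on a gel will separate extraction losses from cleanup losses. Spectra compared with the untreated standard should retain H1 and show no new +98 Da series.

At loads near 20 µg, she should budget for losing up to about half overall, and she should recheck with much less protein or more SDS. Because TCA favors H1, she must watch H4 and correct for recovery before reporting ratios between families.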